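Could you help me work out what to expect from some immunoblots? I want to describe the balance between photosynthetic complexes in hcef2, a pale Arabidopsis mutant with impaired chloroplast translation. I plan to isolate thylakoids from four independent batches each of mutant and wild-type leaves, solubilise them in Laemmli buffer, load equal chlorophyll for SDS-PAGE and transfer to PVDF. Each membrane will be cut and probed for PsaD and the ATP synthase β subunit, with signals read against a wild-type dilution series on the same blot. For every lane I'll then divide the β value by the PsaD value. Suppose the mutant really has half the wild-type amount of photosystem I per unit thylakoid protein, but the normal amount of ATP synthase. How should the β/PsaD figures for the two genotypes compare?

Equal chlorophyll loading is the first step to examine, because a pale mutant may carry more thylakoid protein per unit chlorophyll. Its lanes would then receive extra protein, raising both signals. However, β and PsaD come from the same lane, so that factor cancels on division. It would matter only if a band saturated, which the dilution series should reveal. Reading each protein against its own wild-type curve also removes constant differences in antibody affinity, transfer and retention on PVDF.

Isolation could have a less even effect. The β subunit belongs to the peripheral CF1 head, which low-salt EDTA washes can strip, whereas PsaD is more firmly attached. Equal losses in both genotypes would cancel, and erasing the expected difference would require the mutant to retain only half as much of its CF1 as wild type does. That is unlikely with parallel preparations in ordinary cold, magnesium-containing buffer.

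Heating in Laemmli buffer can aggregate hydrophobic photosystem core proteins, but both targets are hydrophilic subunits that SDS releases readily. At roughly 54 and 20 kDa, they are also easily separated when the membrane is cut.

The mutant's β/PsaD figure should therefore be about twice the wild-type figure, or about 2 with wild type set to 1. If mutant lanes held 1.4 times as much protein, for example, β would read 1.4 and PsaD 0.7, still giving 2. This describes the balance between the complexes, although the ratio alone cannot show which one changed.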